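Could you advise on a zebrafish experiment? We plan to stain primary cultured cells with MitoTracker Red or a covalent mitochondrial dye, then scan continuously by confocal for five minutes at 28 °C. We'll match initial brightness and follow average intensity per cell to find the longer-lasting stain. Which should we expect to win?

Your average ignores location, so any label that wanders but keeps shining will look retained. Marmoset breeding offers a tentative warning about displaced fluorescence: apparent non-carriers can have glowing sperm, possibly coated with protein by a transgenic littermate's immune cells.

In your cells, the unintended recipient would be the endoplasmic reticulum. MitoTracker Red can move there under illumination, sometimes brightening the cell at first. I suspect that it could win undeservedly, though I can't predict the order in your system.

Measure inside a fresh mitochondrial mask in each frame as well as across the cell, and rank on the masked values. Log extramitochondrial signal and swelling separately. If whole-cell retention runs higher, check for transfer using line profiles in cells with a reticulum marker.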